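How does a large effect end up looking like none? I've been reading about an illusion in which a rubber hand is brushed alongside a person's visible hand. A wrong-sided rubber hand weakens the feeling of owning it, while the feeling of touch on both stays high. Average those ratings, and the ownership effect fades.

An antibody can do worse. If it binds a protein bearing either one phosphate or two, a drug that converts the double form into the single may hardly alter the signal, and the cells seem resistant. Both readouts merge things that behave differently, with dilution in the first and subtraction in the second.

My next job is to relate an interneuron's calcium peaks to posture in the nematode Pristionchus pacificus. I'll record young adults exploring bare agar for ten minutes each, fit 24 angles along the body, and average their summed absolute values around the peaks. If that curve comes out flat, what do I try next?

That sum is a composite too, and could stay level while its contents shift. Undulation and turning would be my two protein forms, and total bending the antibody that accepts either. In C. elegans they tend to move oppositely, so the antibody is probably the closer match, though that's only a suspicion in this species. I could wrongly call the neuron unrelated to posture. Trying signed averages or phase tests won't help if the change favours no side or phase.

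Unlike questionnaire items, my parts don't arrive separately. I'll compute eigenworms, the principal components of these animals' postures, rebuild undulation from the first two, and subtract it to get turning. The reconstruction should show travelling waves, and the remainder should grow on curved paths. If so, I'll sum each mode's absolute angles and average each around peaks during forward runs, accepting that both may still be flat.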